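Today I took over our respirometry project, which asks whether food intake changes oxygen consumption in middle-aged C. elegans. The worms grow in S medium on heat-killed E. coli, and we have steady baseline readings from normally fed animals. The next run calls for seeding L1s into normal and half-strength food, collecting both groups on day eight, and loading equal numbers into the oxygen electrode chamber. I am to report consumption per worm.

A quick run could report that restriction sharply lowers adult respiration when the chamber actually held dauer larvae, which are small and use little oxygen. Heat-killed food can be so close to the minimum for growth that half strength arrests development. With live bacteria, that takes a dilution of some tens of times. Normalizing to protein would not repair a comparison between different life stages.

So I will feed one shared culture normally until young adulthood, wash it, and start the two diets then. I will check the stage of both groups before taking readings, and hold food preparation, storage and crowding steady.

If we later want lifelong restriction, I must calibrate first, as support for the twofold figure is limited. That means following L1s for a week on 200, 100, 75, 50 and 25 percent food, with live counterparts, counting adults daily and confirming dauers by survival in 1 percent SDS. A ration qualifies only when nearly every larva grows up, and only for the batch I tested.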